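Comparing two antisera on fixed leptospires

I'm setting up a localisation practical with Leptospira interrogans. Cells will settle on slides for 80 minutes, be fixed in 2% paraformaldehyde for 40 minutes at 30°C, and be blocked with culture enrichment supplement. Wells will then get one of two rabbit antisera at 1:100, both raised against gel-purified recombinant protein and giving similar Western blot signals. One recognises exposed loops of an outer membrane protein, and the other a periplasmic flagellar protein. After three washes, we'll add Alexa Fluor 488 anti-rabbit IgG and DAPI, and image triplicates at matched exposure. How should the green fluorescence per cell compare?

Let's draw the cell with its outer membrane on the outside and its flagella beneath, in the periplasm. IgG is about 150 kDa and cannot cross an intact outer membrane. Similar Western signals tell us both sera work once that barrier is gone, so on the slide we are mainly testing access.

Could our handling open the membrane? Settling is gentle, provided the wells stay wet. Paraformaldehyde at 2% crosslinks proteins without extracting lipids as methanol or acetone would. The enrichment supplement typically contains Tween 80, which sounds worrying, but it comes with albumin that binds it, and leptospires are grown in these ingredients. DAPI is small enough to enter fixed cells without implying that antibodies can. We may damage a few cells, but we would have to open a large proportion to lose the contrast, which is unlikely here.

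Could rabbit serum at 1:100 simply stick to the surface? We might get some haze, but it would have to rival specific binding to obscure the result. Blocking and washing work against that, and immunising with gel-purified recombinant protein avoids raising antibodies to leptospiral LPS. Background should also be broadly similar for both sera, and preimmune wells would show its level.

We should also ask whether antibodies raised against denatured protein will bind after fixation. Some epitopes may be lost, but this serum recognises exposed loops, and a polyclonal mixture usually tolerates mild crosslinking. That is more likely to affect brightness than the direction of the comparison.

We should therefore see clearly greater green fluorescence per cell with the outer membrane protein antiserum, outlining the cells, perhaps patchily. The flagellar antiserum should give near-background signal on DAPI-positive cells, apart from occasional damaged ones. A methanol-permeabilised well should light up with the flagellar serum, showing students that its target was present but hidden.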